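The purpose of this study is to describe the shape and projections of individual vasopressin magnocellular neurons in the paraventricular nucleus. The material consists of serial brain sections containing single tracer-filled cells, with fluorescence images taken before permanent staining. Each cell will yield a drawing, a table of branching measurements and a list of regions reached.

Process identity will be assigned only after tracing. Such neurons may give off several axon-like processes, even from one point, and accepting the first as the only axon would put the others in the dendritic totals.

The analyst will catalog all outgrowths of the soma and proximal dendrites at 100×, confirm each attachment through focus, and follow each across sections to its end. Beaded fibers arcing past the fornix toward the median eminence will be scored as main axons, and their branches as collaterals. Other independent fibers will qualify as axon-like through vesicular glutamate transporter 2 labeling, long travel at constant caliber, or extensive branching into thin beaded strands. Short beaded twigs on dendrites will remain unclassified.

Staining can resume beyond an apparent ending at the fornix, stria medullaris or internal capsule. These tracts and their targets will therefore be inspected, with gaps shown as inferred connections.

Tables will give minimum origin and branch counts per class, both including and excluding unclassified twigs. This anatomy rests on sparse, mainly light-microscopic evidence, so multiple origins must be demonstrated cell by cell.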